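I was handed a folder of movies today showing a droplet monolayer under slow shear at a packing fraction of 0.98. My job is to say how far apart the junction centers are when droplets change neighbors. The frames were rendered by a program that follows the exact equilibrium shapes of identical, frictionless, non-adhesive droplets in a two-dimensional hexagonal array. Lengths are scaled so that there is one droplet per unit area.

These frames come from solving ideal geometry at each strain, so contacts shrink continuously until their junctions meet. With footage of a real confined emulsion, I would check for abrupt collapse while about one junction width of flat contact remained, and calibrate the threshold from the images. Here the program computes precisely the ordered system that the classical rule describes, so I can use that rule directly. With packing fraction φ = 0.98 and number density ρ = 1, I get ℓ ≈ 2.0√((1−φ)/ρ) ≈ 0.28, and I will report that.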